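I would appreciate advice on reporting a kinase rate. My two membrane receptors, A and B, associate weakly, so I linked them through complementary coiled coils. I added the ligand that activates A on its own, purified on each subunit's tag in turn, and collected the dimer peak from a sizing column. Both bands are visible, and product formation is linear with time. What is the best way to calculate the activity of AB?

Dividing rate by total dimer is customary, but it credits AB with any AA activity, and your purification could leave the two roughly equally abundant. Proportions are poorly established, so measure the A:B molar ratio, R, by calibrated fluorescence. For an AA/AB mixture, the AB fraction is f = 2/(R + 1). Assay AA alongside it and, assuming independence, use k_AB = [k_obs − (1 − f) × k_AA]/f, with all rates per dimer. Then disrupt AA selectively and remeasure composition and activity. In EGFR/HER2, replacing EGFR's dimerization arm disrupts homodimers while preserving heterodimers and HER2 phosphorylation. Your pair needs its own mutation.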